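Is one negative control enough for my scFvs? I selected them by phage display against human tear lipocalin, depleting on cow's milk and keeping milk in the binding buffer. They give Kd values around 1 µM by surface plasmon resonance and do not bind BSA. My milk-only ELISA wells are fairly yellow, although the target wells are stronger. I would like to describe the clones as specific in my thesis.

Test purified bovine β-lactoglobulin first. It is abundant in milk and shares your target's lipocalin fold despite low sequence identity. Depletion can leave clones that bind a blocker homologue as tightly as the target, and BSA would not reveal them. How often this happens is unclear, but your yellow wells make it worth checking.

Search your blockers for other structural relatives, and compare target and milk-only signals for every round. Then titrate β-lactoglobulin and tear lipocalin identically, in twofold steps from about 0.08 to 10 µM, going lower if they saturate. Test BSA and, if possible, a charge-matched protein at the top concentration. Run the unselected parent scaffold against everything.

Report Kd(β-lactoglobulin)/Kd(tear lipocalin) from the same orientation and fitting model. A ratio near one means no discrimination. Values beyond your concentration range are approximate, and scFv oligomers on dense surfaces give apparent affinities.

Homologue binding with clean controls suggests a shared epitope, whereas binding to unrelated proteins suggests stickiness. If selectivity is poor, switch blocker, counter-select with β-lactoglobulin and retest.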